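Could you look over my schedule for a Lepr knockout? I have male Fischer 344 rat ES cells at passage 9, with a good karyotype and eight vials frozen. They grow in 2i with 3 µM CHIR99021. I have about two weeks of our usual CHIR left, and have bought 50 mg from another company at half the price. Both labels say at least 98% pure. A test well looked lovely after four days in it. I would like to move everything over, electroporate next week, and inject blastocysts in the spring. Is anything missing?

Yes, you need a side-by-side karyotype before moving anything. Changing CHIR99021 supplier can leave rat ES cells with twice the aneuploidy or more after only three passages or so. Matching labels, attractive colonies and low passage number do not rule it out, and aneuploid clones are less likely to transmit your allele. Here is my plan.

1. Protect the stock today. Leave the working cells in the usual inhibitor or freeze them, and discard the test well. Set aside old compound for a control and reorder it now. If you must electroporate next week, use that source throughout.
2. Agree with your injection facility on the minimum euploidy, and decide on the largest decline you would tolerate.
3. Thaw one vial into two cultures, identical except for whose CHIR99021 they receive at 3 µM. With eight vials, you can afford to repeat this with a second thaw.
4. Passage both roughly every 48 hours, at least three times.
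5. Request about 55 G-banded metaphases per culture under coded labels, with the affected chromosomes listed. That gives about 80% power for a 25-point decline. The customary twenty would reveal only a very large one.
6. Work out each euploid fraction, p, from its n metaphases. The 95% interval for the decline is approximately (p_old − p_new) ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].
7. Adopt the cheaper product only if it meets the facility's minimum and the interval's upper end is below your tolerance. If the interval straddles that tolerance, request more metaphases. If the product fails, continue with the original supplier and cells that never received it.
8. Base your clone numbers on the fresh euploid fraction, attach supplier and lot to each report, and karyotype your chosen clones before injection.

Few products have been compared, so I cannot give you odds on this bottle. Checking costs a week of culture plus cytogenetics, and could save months of targeting.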